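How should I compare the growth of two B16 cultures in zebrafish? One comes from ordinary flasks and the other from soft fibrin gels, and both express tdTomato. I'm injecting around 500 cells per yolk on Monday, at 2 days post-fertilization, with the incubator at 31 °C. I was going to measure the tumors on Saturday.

Take pictures every day, starting Monday, because the growth could be gone by Saturday. By Thursday, flask cells may be up about 70%, and the tumor-repopulating cells from fibrin about 150%. Both can then fall sharply by Friday, as the fish go from five to six days old. Dexamethasone averts that fall, which makes host immunity a plausible cause.

Don't count on that peak, however. It comes from one model, and other labs get mixed outcomes, with yolk tumors growing, sitting unchanged, or regressing despite good growth elsewhere. Check by giving some siblings perivitelline injections of the same cells in a practice run at 31 °C.

For each fish, add up area × mean brightness over all tumor spots. Call this B, and make sure it tracks injected cell number proportionally. If the practice curves turn over, commit to that day and compare cultures on both B(peak)/B(0) and B(final)/B(peak). One fitted slope would blend expansion with loss. If no peak emerges, compare B(final)/B(0).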